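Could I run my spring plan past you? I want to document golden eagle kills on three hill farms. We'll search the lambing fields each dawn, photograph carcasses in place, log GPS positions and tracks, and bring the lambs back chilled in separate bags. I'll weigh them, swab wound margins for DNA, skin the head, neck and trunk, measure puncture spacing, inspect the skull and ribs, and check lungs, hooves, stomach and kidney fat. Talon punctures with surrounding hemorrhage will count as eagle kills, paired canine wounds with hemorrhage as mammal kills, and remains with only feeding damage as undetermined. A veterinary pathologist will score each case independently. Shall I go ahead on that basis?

The central difficulty is that golden eagles both kill and scavenge lambs, so feeding signs, tracks and DNA establish only that a bird was present. The proposed criteria rest instead on hemorrhage around punctures, which indicates that blood was circulating when the wound was made. Skinning the head, neck and trunk exposes injuries hidden by fleece and helps distinguish true bruising from blood that settled after death. Dawn collection and chilling should preserve that distinction.

Confusing talons with teeth is another possibility, particularly where a fox has bitten repeatedly. Puncture spacing, together with skull and rib damage, should usually separate a deep, widely spread grip from paired canines and crushing. Crows can cause bleeding wounds in live lambs, but they typically attack the eyes, tongue and navel, leaving a different pattern. A scavenger's DNA could contaminate a wound, yet the classification does not depend on the swab, and separate bags limit transfer between carcasses.

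An eagle might also kill a lamb that was already failing. That would still be a kill, although not necessarily an additional loss to the farm. The lungs, hooves, stomach and kidney fat show whether the lamb had breathed, walked, fed and retained its reserves, so the plan already supplies that context.

Some kills will be missed because small lambs are carried away or the diagnostic tissue is eaten. This would undermine an estimate of total predation, but the aim is to document kills, and leaving remains with only feeding damage undetermined avoids forcing a cause onto them. The resulting count is a confirmed minimum.

The work should go ahead as planned. The risk of wrongly attributing a death to an eagle appears low, and there is good reason to be confident in cases where the wound pattern, hemorrhage and pathologist's assessment agree.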